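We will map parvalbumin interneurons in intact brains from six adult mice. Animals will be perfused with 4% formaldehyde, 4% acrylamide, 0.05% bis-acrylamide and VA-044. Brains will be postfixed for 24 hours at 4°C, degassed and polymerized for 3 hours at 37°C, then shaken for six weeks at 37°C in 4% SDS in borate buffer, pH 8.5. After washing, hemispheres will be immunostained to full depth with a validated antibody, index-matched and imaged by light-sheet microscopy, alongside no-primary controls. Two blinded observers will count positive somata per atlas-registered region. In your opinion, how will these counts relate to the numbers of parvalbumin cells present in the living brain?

I start with what hydrogel clearing relies on: proteins that formaldehyde can anchor, lipids that SDS can remove, and little pigment or dense matrix. It was developed on adult mouse brain with essentially this recipe, so the tissue fits.

Does the antigen fit too? Parvalbumin is small and soluble, so I wonder whether six weeks in warm SDS could wash it out. But it is rich in lysines, and perfusion plus 24 hours of postfixation should link it well to neighbouring proteins and the gel. Clearing is passive at 37°C, with no electric field or high temperature. Some protein will be lost, but I am counting somata, and a cell only disappears when its signal falls below detection. Most parvalbumin interneurons contain a great deal of it, so even losing a rough 10–30% would leave them visible. Only the faintest cells are vulnerable.

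My other thought is swelling, which would lower cells per cubic millimetre. It creates and removes no cells, though, so totals within properly registered regions should hold. Antibody penetration would ordinarily concern me, but staining here reaches full depth.

I therefore expect the counts to approximate the numbers of parvalbumin-expressing cells in the living brain and to preserve regional differences, with a modest undercount of weak expressers rather than a major loss from clearing. No-primary controls cannot measure that shortfall, so an exact recovery figure would need comparison with stereology on conventional sections. I would report totals per region per hemisphere, remembering that some positive cells, such as Purkinje cells, are projection neurons.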